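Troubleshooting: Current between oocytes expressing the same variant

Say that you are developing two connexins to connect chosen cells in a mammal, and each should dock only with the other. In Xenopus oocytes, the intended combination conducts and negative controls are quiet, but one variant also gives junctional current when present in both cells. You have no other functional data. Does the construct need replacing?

Meaning: This result alone does not condemn it. Engineered connexins can behave this way in oocytes while showing no detectable self-coupling in mammalian cells, although the evidence is limited to a single variant and oocyte batch. Base the decision on mammalian cells at your working expression.

Set up the assay: Introduce green- and far-red-tagged constructs into separate HEK293FT populations, using 250 ng DNA to start. At 16–18 hours, combine them overconfluent on fibronectin for another 20–24 hours. Look for protein at the membrane before trusting any negative.

Score it: Exclude doublets on the cytometer, divide dual-labelled cells by all labelled cells, and multiply by 100. Collect six replicates each for self, partner, Cx36, Cx43 and the target tissue's remaining connexins. Expect known incompatible pairs to score near 1–3%.

Vary the dose: This step matters most. Bracket your intended expression, running wild-type, partner and negative controls throughout. When positives fail, correct the trafficking or assay. When self-scores exceed background, try capping expression. When they remain at background, continue.

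Confirm electrically: Use Cx43/Cx45 double-knockout HEK293FT cells, about ten pairs per condition, and a self-coupling control such as Cx36. Apply one labelling and selection rule to all transfected conditions. Picking doubly labelled pairs only in the partner group biases the result toward selectivity.

Hold both cells at −45 mV, deliver 200 ms steps from −160 to +70 mV to one, record from the other, and reverse roles. Score coupling when the mean of both baseline-subtracted junctional currents exceeds 100 pA during the last 50 ms at +70 mV. Roughly a fifth of untransfected knockout pairs will couple, so compare currents against theirs using one-tailed rank-sum tests with false discovery rate correction.

Check in animals: Compare each variant expressed on both sides of the circuit with the intended pair and with no treatment.

Decide: Replace a variant that still self-couples in mammalian cells at the needed expression. Keep it, within the tested range, when only the intended pair couples and affects the circuit.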